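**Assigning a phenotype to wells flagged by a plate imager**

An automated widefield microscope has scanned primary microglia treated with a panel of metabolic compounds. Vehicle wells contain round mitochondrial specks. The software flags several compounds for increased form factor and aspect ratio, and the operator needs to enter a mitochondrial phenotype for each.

Measure mitochondrial size by a separate technique before assigning phenotypes. Round specks have nearly minimal form factor, perimeter²/(4π × area), so fission buds can raise it along with aspect ratio. Widefield blur can then make dividing mitochondria resemble rods.

Prepare replicate vehicle and flagged cultures for electron microscopy after identical exposures. Compare distributions of greatest edge-to-edge distance, starting with 100–150 profiles per treatment. Enter "consistent with fragmentation" where profiles are smaller, and "consistent with elongation" where they are longer and tubules are continuous. Label unchecked wells "less circular."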